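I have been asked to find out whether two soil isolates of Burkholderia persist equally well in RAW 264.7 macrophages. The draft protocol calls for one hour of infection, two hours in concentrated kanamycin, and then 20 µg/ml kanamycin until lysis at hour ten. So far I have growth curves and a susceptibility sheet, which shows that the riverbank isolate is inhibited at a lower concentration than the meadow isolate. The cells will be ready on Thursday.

Those last seven hours worry me. Macrophages drink their medium, kanamycin included, so even a dose that barely kills in a tube can depress intracellular counts. The riverbank isolate could look like the poorer survivor purely because it is more sensitive. I will run that stretch without antibiotics, leaving out penicillin and streptomycin too.

First I need kill curves in culture medium to find the lowest dose that eliminates both isolates within two hours. I will infect at about one bacterium per cell, wash three times, and apply that dose for two hours. After three more washes with 1 ml of warm drug-free medium, I will lyse the baseline wells and give the rest 500 µl of antibiotic-free complete medium. At hour ten I will inspect, wash, lyse and plate. Survival is final colony-forming units (CFU) divided by baseline CFU.

Could bacteria regrow outside the cells? I will plate supernatants after washing, midway and before lysis. Unless their CFU per well stay small beside the lysate's, I will improve the kill and washes or finish earlier.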